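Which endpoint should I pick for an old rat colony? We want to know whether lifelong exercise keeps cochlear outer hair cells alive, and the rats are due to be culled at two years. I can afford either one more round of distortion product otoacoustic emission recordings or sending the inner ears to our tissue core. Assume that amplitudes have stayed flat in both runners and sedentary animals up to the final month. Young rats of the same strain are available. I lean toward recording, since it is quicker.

The usual choice is to record again and take flat amplitudes as living cells, but an emission pools activity from a length of cochlea and cannot confirm survival at any one spot. Aging mice that keep their hearing while losing outer hair cells from the apex can have almost youthful emissions with half or more of the local cells missing. That is a mouse finding, so treat it as a possibility in your rats and check their tissue.

Ask the core for whole mounts from both groups and from young adults, labeled with anti-myosin VI and phalloidin. Use a rat frequency map to locate your recorded frequencies, and cover the apex as well as the base. Have outer and inner hair cells counted separately across 100 μm at each location. Express each count as a percentage of the young mean at that location, then compare runners with sedentary rats. If counts are low where your existing recordings look fine, believe the counts.

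Your question is about cells staying alive, so spend the money on the tissue.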